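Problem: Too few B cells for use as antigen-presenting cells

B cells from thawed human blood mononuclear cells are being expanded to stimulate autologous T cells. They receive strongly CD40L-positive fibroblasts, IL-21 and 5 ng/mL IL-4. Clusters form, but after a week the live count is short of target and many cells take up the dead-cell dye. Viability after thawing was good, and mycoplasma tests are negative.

Suspect the IL-4. Although often added to aid survival, it can lower viability in IL-21 cultures at just 1 ng/mL, and may cost around half the harvest. High CD40L makes this worse, so stronger stimulation is unlikely to help.

Restart with 10 ng/mL IL-21 alone, checking that your feeders do not secrete IL-4. You do not need IgE switching, which would call for a little IL-4 on plentiful low-expressing feeders.

Evidence across donors and lines is limited, so compare live counts and T-cell stimulation against your old recipe.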